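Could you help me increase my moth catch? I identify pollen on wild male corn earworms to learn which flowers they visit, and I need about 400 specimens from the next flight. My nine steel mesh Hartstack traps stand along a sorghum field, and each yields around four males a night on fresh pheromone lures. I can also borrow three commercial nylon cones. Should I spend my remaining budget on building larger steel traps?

Buy white cheesecloth first. Pheromone draws males toward a trap, but they also appear to use its brightness against the crop to find it, even at night. Gray mesh offers little contrast, and a larger cone would be just as dull.

Cover the outside of both the cone and its top collector. Secure the pieces separately so you can still remove the collector, and leave the entrance and funnel unobstructed. Use one weave and the same number of layers throughout. Yellow cloth also works well, but avoid green, gray and black. If you have several fabrics, photograph them together in the same light and favor the brightest in grayscale, remembering that this only approximates moth vision.

Center the lure in the entrance and keep sorghum leaves from screening the trap. An entrance 1 to 1.5 meters high is customary, though not a proven optimum. Change the cloth whenever it gets dingy.

You might gain only about half again as many moths, or you might get several times as many. Nobody knows why the benefit varies, so plan on the low end and measure your own:

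1. Borrow the nylon cones and set out three blocks, each with one wrapped, one bare and one nylon trap. Wrapped wire may outcatch white nylon, but the evidence for that is thin.
2. Give all traps identical lures.
3. Empty them each morning and move them along one position, until each has occupied every position in its block.
4. Calculate each trap's share as its catch divided by that night's block total. This keeps one heavy flight from dominating the comparison.
5. Read the shares alongside the raw counts, then switch to the best design.

Keep tracking progress toward 400 afterward, because an advantage over neighboring traps may change when a trap stands alone.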